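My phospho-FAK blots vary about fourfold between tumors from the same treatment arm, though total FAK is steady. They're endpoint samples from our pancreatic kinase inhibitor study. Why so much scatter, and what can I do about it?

Uneven collection is my best bet, since FAK phosphorylation changes within minutes while total FAK stays put.

1. Time since the last dose may differ. Harvest at a fixed interval, such as two hours.
2. Freezing delays or thawing can strip phosphate. Freeze within two minutes, pulverize frozen, and lyse in hot SDS with fresh vanadate.
3. Pancreatic tumors vary in stroma and necrosis. Check an H&E and sample viable tissue.

First plot phospho/total FAK against dose timing, freezing delay and tumor size. Tight vehicle controls suggest variable drug exposure. Then blot two fresh pieces each from your highest and lowest tumors together. Disagreement within a tumor implicates sampling or lysis, while agreement means collection or biology. In that case, use a short, timed dosing cohort with size-matched tumors.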